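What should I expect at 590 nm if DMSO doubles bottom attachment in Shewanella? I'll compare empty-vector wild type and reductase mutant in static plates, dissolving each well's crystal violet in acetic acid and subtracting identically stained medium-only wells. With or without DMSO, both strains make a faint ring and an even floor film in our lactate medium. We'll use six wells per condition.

**Best answer:** Most people would worry about dye sticking to the plastic, but your stained blanks account for that.

The more interesting point is that you are merging two deposits, and a large steady signal can swamp a change in its companion. An empty plasmid can do this in Shewanella, building so much biofilm at the air–liquid line that a twofold response arising on the bottom is lost. That requires a heavy ring, however, and yours are faint even with the vector present.

Expect the wild type's blank-corrected reading to nearly double. If the floor held, say, 90% of the untreated stain, doubling it would raise the total 1.9-fold. The mutant should stay roughly level if the response needs the reductase. Dissolve the whole well as planned, and compare the two strains' fold changes.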